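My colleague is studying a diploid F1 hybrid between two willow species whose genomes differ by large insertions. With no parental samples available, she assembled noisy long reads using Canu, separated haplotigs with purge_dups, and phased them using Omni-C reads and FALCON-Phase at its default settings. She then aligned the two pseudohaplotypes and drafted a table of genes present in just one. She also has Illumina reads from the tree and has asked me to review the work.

The table needs another pass. Whatever assembler or contact library precedes it, default FALCON-Phase placement clips haplotigs at their outermost matches. In this hybrid, the clipped ends could hold exactly the species-specific genes she wants.

She should first subtract total minced length from the combined input, counting unplaced haplotigs separately. Losses can run to tens of megabases, but evidence across genomes is thin, and a small shortfall would need no fix.

Otherwise, the essential change is in the script that turns alignments into placements. Every placed haplotig should start at zero and end at its full length, with the alignment still determining where it sits on the primary. She should then repeat placement, mincing, read mapping and phasing. Running Merqury on the input and on both phases together should reveal almost no increase in missing heterozygous k-mers.

She should rebuild the table from unzip-style haplotigs aligned to the phased primary, since pseudohaplotypes borrow primary sequence and make hemizygous stretches seem shared. Each absence then needs support from read depth and reads crossing its breakpoints.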